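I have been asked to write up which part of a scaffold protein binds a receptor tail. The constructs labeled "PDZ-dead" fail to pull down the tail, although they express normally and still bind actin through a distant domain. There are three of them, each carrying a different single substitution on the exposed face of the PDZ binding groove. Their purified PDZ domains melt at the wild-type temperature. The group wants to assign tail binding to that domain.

These are single surface substitutions, so no length has been removed from the chain. I would worry if someone had cut out the whole domain, since a large deletion can disable an intact neighbor despite normal expression. That would call for small deletions through the region and its flanks, plus fragment tests. Here spacing is unchanged, the domain remains folded, and separate changes to one groove all prevent binding. I will subtract the bead background, normalize to wild type, and report that tail binding depends on the PDZ groove.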